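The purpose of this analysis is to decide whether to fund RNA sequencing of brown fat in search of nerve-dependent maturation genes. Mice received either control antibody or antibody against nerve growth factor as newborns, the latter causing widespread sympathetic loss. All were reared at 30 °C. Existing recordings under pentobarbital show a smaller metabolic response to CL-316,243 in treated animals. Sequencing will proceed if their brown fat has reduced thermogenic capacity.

The existing recordings will not determine funding. Anesthesia can blunt the response of sympathectomized mice whose fat is normal, probably by limiting oxygen delivery. Support for this is limited, so we will check it in our animals.

**Primary endpoint.** Mice will be weighed and recorded awake, singly, at 33 °C. After 90 minutes of acclimation, each will receive saline to gauge handling effects. Following a uniform settling period set from pilot traces, we will inject CL-316,243 (1 mg/kg subcutaneously) and record for three hours. The endpoint is mean energy expenditure over approximately minutes 40–180, avoiding injection spikes, minus settled baseline.

**Model.** We will fit `response ~ treatment * sex + body mass`, estimate treatment effects within each sex, and examine activity.

**Tissue confirmation.** Collagenase-digested fat will undergo respirometry at baseline and after sequential CL-316,243 (1.25 µM), oligomycin (1 µM), and FCCP (10 µM), with groups paired and chambers swapped.

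**Decision.** Sequencing requires a tissue deficit, judged from basal and basal-normalized respiration, depot mass, UCP1, and respiratory chain proteins. Otherwise, we will investigate causes outside the depot.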